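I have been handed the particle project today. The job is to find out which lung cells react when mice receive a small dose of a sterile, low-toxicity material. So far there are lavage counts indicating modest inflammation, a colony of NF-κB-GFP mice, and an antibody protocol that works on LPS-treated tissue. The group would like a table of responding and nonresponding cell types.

What would justify writing "nonresponding"? An unstained cell would not. With a stimulus this gentle, the entire section could be GFP-negative while neutrophils arrive. Success with LPS tells me nothing about detecting weaker activity. How widely reporters fail this way is uncertain, so I can compare stains alongside, but I will fill the table from qPCR of purified populations. Wild-type mice will do for that.

I need the peak first, from whole-lung RNA and lavage. Then I will isolate type II cells and sorted macrophages after particles, vehicle or LPS, including early macrophage samples. Each group needs four or more independent preparations, with a pool counting once.

I will measure Cxcl1, Cxcl5, Tnf, Il1b, Nfkbia and Nfkbiz against Actb and Hprt, calculating 2^(−ΔΔCt) relative to matching vehicle cells. Several consistent increases earn "responsive", with or without GFP. Targets that stay flat over time yet rise with LPS earn "no detectable response". Type I cells get "untested", because isolation loses most of them.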